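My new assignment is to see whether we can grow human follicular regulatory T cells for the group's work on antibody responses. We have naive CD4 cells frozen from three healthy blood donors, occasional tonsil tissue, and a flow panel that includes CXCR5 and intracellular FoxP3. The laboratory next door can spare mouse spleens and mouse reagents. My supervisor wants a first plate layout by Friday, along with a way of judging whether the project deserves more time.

The starting point I trust most is a mouse recipe from one laboratory, and it may not transfer to human cells. I will therefore run mouse cells alongside the donors, to separate a species difference from my own handling.

Its central idea is that TGF-β, present from activation, induces both markers while endogenous IL-2 keeps them compatible. My instinct would have been to push CXCR5 with IL-6, IL-21 and anti-IL-2. In mouse cultures this is unnecessary and strips away induced FoxP3, even after a Treg induction stage. The tolerance of IL-6 and IL-21 seen in Tregs from immunised mice does not extend to these cells. Adding IL-2 is no remedy, because it holds CXCR5 down.

Using reagents matched to each species, I will do the following.

1. I will coat flat-bottom 96-well plates with anti-CD3 and anti-CD28 at 2 µg/mL apiece.
2. Each well will receive 4×10⁴ naive cells in 200 µL complete RPMI, already containing TGF-β, anti-IFN-γ and anti-IL-4. I will titrate around 5 ng/mL TGF-β and 10 µg/mL per antibody.
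3. Three control conditions will anchor my gates, with one lacking TGF-β, one given IL-2, and one given IL-6 and IL-21.
4. I will stain on day 3.5 without having replated. An earlier reading would mislead me, since CXCR5 lags behind FoxP3.
5. I will check for high PD-1 and Bcl6, low CD25, and the presence of GITR and c-Maf, comparing the human cells with tonsil cells.

The mouse wells should reach about 40% double-positives. If they mainly show FoxP3 alone, I will suspect surplus IL-2 or delayed TGF-β, and if they mainly show CXCR5 alone, too little IL-2.

I have no expected figure for the donors. Activated human T cells can express FoxP3 without being regulatory, so I would also need to show suppression of Tfh-driven antibody class switching before calling this a success.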